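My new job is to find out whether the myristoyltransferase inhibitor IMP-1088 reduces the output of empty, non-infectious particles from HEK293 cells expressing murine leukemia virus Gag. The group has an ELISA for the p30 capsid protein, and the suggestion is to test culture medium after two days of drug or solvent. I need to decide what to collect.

An ELISA on medium will see capsid antigen both inside and outside particles. That matters with PCLX-001 in an engineered, macrophage-like THP-1 line making HIV-1 Gag–GFP, where supernatant p24 roughly triples as particles become undetectable. My cells, Gag and inhibitor all differ, so I can't predict a rise, and I can't assume the kit is reliable either.

I'll clear treated and solvent media at 3,000 g for 10 minutes and split each. One part goes to ELISA. The other goes through 20% sucrose at 35,000 rpm for 1 hour at 4°C in the SW 55 Ti. I'll resuspend pellets in 100 µl and blot 30 µl for Gag within the linear range. A treated sample spiked with 4 ml of solvent-control medium will test recovery. If that lane or the solvent lane is empty, I'll fix the procedure and repeat.

Then I'll compare fold changes. If they match, ELISA tracks pelleted Gag for this treatment, dose and time. If they differ, even with both falling, I won't know why, but I'll report pelleted Gag.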